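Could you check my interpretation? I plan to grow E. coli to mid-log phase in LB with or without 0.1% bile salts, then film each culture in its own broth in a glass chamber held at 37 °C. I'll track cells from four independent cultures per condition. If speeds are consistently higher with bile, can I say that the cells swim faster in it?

Temperature drift is the usual worry with swimming speeds, but your heated chamber takes care of that. More interesting is that the treatment is present during measurement, where it could distort a step between behaviour and reading. Sucrose does this in neuronal recordings, evoking currents while also raising the resistance through which they are recorded.

With bile, the vulnerable step is passage through soft agar. Even 0.1% can weaken a 0.3% gel, probably widening halos without any change in the cells. But that requires a gel, and you are watching cells directly in liquid. They also remain exposed, so the response can't fade as it might on bile-free plates.

So yes, you can. Calculate speed as path length divided by time, compare culture means, and report faster swimming in bile-containing broth.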